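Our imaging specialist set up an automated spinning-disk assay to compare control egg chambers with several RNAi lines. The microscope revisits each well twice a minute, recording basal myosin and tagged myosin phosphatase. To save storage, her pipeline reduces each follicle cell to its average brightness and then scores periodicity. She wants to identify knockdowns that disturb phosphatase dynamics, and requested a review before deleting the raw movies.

She must keep the movies, because those averages could make normal and defective cells look alike. Normal phosphatase moves toward the myosin-rich patch with little change in its cell-wide basal level. A knockdown that abolished this movement could give an equally flat trace. Any mask spanning most of the cell offsets enrichment with depletion.

The pipeline needs a second, much smaller region. It should align frames on each cell's centroid, build a time average of myosin alone, and lock a square within the half-maximum boundary of the strongest nonjunctional patch. It should then export both channels for that square and for the whole basal surface, bleach-corrected and scaled to their means. Autocorrelation at each scale will show whether phosphatase cycles locally while its total holds steady, and she can compare that contrast across genotypes.

There is no validated square size. She should test a few on control cells, take the smallest with a stable cross-correlation lag, and use that sizing rule for every well. An inert fluorophore will help expose focus or contraction artifacts.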